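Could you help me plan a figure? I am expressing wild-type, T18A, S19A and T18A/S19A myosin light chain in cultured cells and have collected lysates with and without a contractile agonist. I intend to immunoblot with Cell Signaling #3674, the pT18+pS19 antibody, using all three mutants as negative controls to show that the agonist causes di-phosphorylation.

Your S19A control can still be phosphorylated at T18, and #3674 detects that form on immunoblots. Plan for bands in wild type and S19A, with T18A and T18A/S19A as your negatives. Run Phos-tag blots alongside, probing for total light chain and with #3674, to confirm that the S19A signal migrates with one phosphate. Its strength is uncertain, and it may vanish if your agonist drives T18 phosphorylation poorly. Validate every mutant in every application, because native lysates and immunofluorescence can both make this antibody appear to need two phosphates.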